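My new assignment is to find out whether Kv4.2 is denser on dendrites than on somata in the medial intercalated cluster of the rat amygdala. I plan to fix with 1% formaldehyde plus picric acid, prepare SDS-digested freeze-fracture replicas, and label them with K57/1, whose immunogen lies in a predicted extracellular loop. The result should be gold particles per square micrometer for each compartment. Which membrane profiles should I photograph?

The immunogen would send me to the exoplasmic face, but there I would be comparing two backgrounds. In fixed rodent intercalated neurons, K57/1 labels the protoplasmic face (P-face). Why it does so is unsettled, and my comparison doesn't need the explanation.

I'll apply K57/1 at 2.5 μg/ml and photograph both faces in the first batch, tallying them separately. Companion replicas will get the Kv4.2 C-terminal antibody at 1.6 μg/ml. I also need to request knockout and wild-type mice for identical processing, since the effect occurs in both species. A few freeze-thawed sections labeled with pre-embedding gold will confirm the side by a technique with different weaknesses.

What makes the P-face gold countable is its absence from the knockout together with its agreement with the C-terminal pattern. With those in hand, I'll treat it as specific, sample somatic and dendritic P-faces, and divide each particle count by the P-face area measured. Exoplasmic area would only dilute the densities, so I'll leave it out of the denominator.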